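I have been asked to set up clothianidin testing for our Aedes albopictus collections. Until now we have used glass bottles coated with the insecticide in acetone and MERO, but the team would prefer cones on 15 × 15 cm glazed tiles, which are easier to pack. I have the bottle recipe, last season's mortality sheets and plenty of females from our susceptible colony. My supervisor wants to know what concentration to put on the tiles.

Insecticides that need MERO can be about 10 to 200 times less potent on tiles than in bottles. If I simply match the dose per area, susceptible mosquitoes could look resistant.

Clothianidin also depends much more on MERO concentration on tiles, so I must settle that first. I will start at 2000 ppm in acetone and check that our colony tolerates it alone. The evidence comes from one Anopheles colony, so I need my own curve for Aedes.

Using that diluent throughout, I will run fivefold dilutions from 500 to about 0.006 mg/m². With 1.125 ml per tile, my top solution is 10 mg/ml. I will dry for one hour, expose for 30 minutes and score at 24 hours. Then I will add doses around the transition and confirm nearly complete mortality on separately coated batches.

Twice the concentration killing 99.9% becomes my provisional dose, and dividing by 50 converts it to mg/ml. I will keep those conditions fixed, run the colony and bottles beside every collection, and base formal reports on standard assays.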